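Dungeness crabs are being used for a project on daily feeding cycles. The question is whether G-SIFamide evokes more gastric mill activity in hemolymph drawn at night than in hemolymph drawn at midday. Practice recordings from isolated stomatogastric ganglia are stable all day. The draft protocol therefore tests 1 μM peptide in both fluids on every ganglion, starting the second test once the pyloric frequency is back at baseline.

**1. Does a normal pyloric rhythm show that the ganglion is ready again?**

No. In Cancer borealis, one dose of this peptide in hemolymph nearly abolishes later gastric mill responses for hours, while the pyloric circuit keeps cycling and responding. If Dungeness crabs behave similarly, whichever fluid comes second will look falsely weak.

**2. What should replace the draft protocol?**

Allocate each ganglion at random to night or midday hemolymph. Apply that fluid alone for 15 minutes, then with 1 μM peptide for another 15. Recognize the rhythm by inferior cardiac bursts lasting a second or more, accompanied by pyloric interruptions and coordinated gastric neuron firing. Do not insist on lateral and dorsal gastric alternation. Compare the fraction of each recording that is rhythmic between groups, using one value per ganglion.

**3. What could justify reusing ganglia?**

The suppression is not established in this species, so a pilot could. Give the strongest planned treatment, wash, and give it again. Reuse is defensible only if the gastric mill response itself returns at full strength.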